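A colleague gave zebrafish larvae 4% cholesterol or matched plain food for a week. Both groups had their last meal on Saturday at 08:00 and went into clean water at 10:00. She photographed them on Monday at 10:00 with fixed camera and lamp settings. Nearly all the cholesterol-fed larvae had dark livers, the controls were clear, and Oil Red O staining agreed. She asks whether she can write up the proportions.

Most people would simply compare the fraction of dark livers between diets, and here that is right. Such counts run low when larvae are scored within a day or so of eating, before opacity has fully developed. Her Saturday-to-Monday schedule already provided 48 hours without food. The clear controls argue against starvation alone as the cause, and the stain confirms lipid. She has no reason to wait longer or raise the dose. She should report the proportions as they stand, describing them as fasting-associated steatosis after a 48-hour fast.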